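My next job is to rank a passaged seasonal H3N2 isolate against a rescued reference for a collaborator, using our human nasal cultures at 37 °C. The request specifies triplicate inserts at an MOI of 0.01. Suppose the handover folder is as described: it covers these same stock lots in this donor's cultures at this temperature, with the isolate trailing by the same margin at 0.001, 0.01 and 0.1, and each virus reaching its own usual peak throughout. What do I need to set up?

A passaged isolate against a rescued virus at 0.01 makes me pause. That is the pairing in which the isolate can appear inferior at 0.01 and 0.1, with flattened curves, and then draw level at 0.001. With unfamiliar lots I would run all three doses and rest the ranking on the lowest. If the gap turned up only at the higher ones, I would want a separately prepared stock of matching sequence before interpreting it.

The folder already answers the question those doses would ask. The margin at 0.001 is the same as at 0.01, and neither virus peaks lower as the dose rises. The records also apply directly, since the lots, donor and temperature are the ones I will use. Choosing 0.01 is not what puts the isolate second, and there is no deficit peculiar to higher doses for a second stock to investigate.

Repeating the series would use twelve extra inserts to tell me what is on file. I will set up six, three per virus, at 0.01 and report the ranking in the ordinary way.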